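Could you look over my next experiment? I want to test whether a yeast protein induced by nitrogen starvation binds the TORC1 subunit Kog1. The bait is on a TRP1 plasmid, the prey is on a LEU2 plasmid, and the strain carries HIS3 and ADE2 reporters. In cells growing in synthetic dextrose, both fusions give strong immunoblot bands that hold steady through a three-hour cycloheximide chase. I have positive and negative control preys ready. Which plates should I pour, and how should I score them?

A growth-based two-hybrid assay can only report binding between proteins that persist in fed, dividing cells. Some starvation-induced proteins are destroyed by the proteasome within minutes of refeeding, so the nutrients in the agar can erase a real signal. Those proteins call for plates containing the proteasome inhibitor MG-132, with a little SDS for uptake.

Your chase shows that both fusions last for hours in the medium you will use. There is no rapid turnover to block, so use ordinary plates.

1. Pour synthetic dextrose −Leu/−Trp as the growth control, with −Leu/−Trp/−His and −Leu/−Trp/−Ade as separate selections. Requiring both reporters together could hide weak binding.
2. Adjust the test pair and both bait-plus-control strains to an OD600 of 1.
3. Spot tenfold dilutions of all three on every plate, and incubate for three days at 30°C.

Score an interaction if your pair outgrows the negative control under selection while matching it on −Leu/−Trp. Check that the positive control worked, and follow up a hit with an independent binding assay.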